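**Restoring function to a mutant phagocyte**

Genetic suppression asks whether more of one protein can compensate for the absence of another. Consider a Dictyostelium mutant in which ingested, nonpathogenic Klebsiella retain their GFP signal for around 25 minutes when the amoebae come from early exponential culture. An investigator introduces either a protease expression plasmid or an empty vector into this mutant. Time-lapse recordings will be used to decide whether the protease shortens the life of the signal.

The design depends on how much time the reference cells leave to be saved. Sparse wild-type amoebae can dispose of Klebsiella in 3–5 minutes, so further acceleration is hard to resolve. In that circumstance, both lines are grown to 2–5 × 10⁶ cells/mL to prolong the baseline.

Here the reference is the mutant carrying empty vector. Its 25 minutes span about fifty frames at two frames per minute, and a substantial shortening would be plainly visible. Ordinary early exponential cultures are therefore appropriate.

The two transformants are harvested at equal density and imaged together on several independent days, with stacks to guard against focus changes. Fluorescence survival is estimated from the moment of engulfment by the Kaplan–Meier method, with bacteria that outlast observation treated as censored. For each day, the area under the vector curve over 0–75 minutes is divided by that under the protease curve and multiplied by 100. Values consistently above 100, together with comparable uptake, support the conclusion that the protease compensates at least partly for the defect.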